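Dear student,

A yeast geneticist would naturally assume that a gene repressed by glucose does nothing. Yet some potent enzymes under that control still inhibit growth, probably because the switch leaks. The supposed negative control already contains an effect.

Similarly, a methyl group on one DNA strand is often expected to block the restriction enzyme Eco72I. Overnight, roughly half of that DNA can be cut anyway, for unknown reasons. In both cases, a block is trusted to be total before anyone has measured it. Now consider your plan.

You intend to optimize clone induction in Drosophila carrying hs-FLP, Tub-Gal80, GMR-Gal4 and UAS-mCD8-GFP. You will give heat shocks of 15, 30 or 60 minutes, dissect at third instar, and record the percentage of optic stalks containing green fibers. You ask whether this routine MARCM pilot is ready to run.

Gal80 is your trusted block, and a dark stalk is your unmeasured zero. Anything escaping repression will count as successful induction, so even a useless shock could score 100%.

The analogies cannot tell you what escapes, but it is known: Bolwig's nerve, the larval optic nerve, is GFP-positive despite Tub-Gal80, though nobody has established why. Expect one bundle through the stalk into the brain even without clones. Before starting, learn its appearance in unshocked larvae of the full genotype. Then exclude it in every preparation, and score a stalk as positive only when an axon traces back to a green cell body in the disc.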